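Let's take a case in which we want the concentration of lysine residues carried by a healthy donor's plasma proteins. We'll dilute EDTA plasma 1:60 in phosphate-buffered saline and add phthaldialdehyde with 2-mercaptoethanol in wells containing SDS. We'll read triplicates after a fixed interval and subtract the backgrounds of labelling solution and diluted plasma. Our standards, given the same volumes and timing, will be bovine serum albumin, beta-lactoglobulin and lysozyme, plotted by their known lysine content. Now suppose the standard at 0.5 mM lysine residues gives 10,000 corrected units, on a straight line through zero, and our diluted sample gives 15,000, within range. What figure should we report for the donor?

Phthaldialdehyde with mercaptoethanol detects primary amines, so the main question is how much of the signal in unseparated plasma comes from something other than protein lysine. Plasma contains roughly 70 g/L of protein, carrying around 50 mM lysine residues, mostly in albumin. Free amino acids total roughly 3 mM. They will react, and neither blank removes their contribution, but they would need to reach tens of millimolar to dominate. Even allowing for differences in fluorescence yield, an upward bias of roughly 5 to 10% is more plausible. Urea is an amide and contributes very little, while EDTA has no primary amine. Protein N-termini add only about 1 mM and are also present in the standards.

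Plasma could also alter the fluorescence through absorption or quenching. After a 60-fold dilution, however, the protein is only about 1 g/L, and bilirubin and haemoglobin from a healthy, unhaemolysed sample absorb little. The diluted-plasma blank removes native fluorescence. Substantial suppression is therefore unlikely.

A remaining possibility is that lysines in plasma proteins respond differently from those in the standards. SDS and mercaptoethanol unfold the proteins and largely equalise access, and matched timing handles the development and decay of the fluorescent product. Bovine albumin also closely resembles the protein supplying most of the sample's lysine, so any mismatch should be modest.

The calibration can thus be used directly. The diluted sample contains 0.5 mM × 15,000/10,000 = 0.75 mM lysine residues. Standards and sample receive the same reagent volumes, so only the initial dilution needs correcting, giving 0.75 mM × 60. The figure to report is about 45 mM protein lysine residues in the donor's plasma, which is physiologically reasonable, with a note that it includes a small contribution from free amines.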